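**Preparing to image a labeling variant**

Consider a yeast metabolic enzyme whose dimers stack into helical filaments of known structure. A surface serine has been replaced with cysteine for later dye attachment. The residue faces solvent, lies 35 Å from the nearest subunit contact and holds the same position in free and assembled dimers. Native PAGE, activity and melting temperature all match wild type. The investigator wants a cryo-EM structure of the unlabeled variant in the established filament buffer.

Plan the usual helical reconstruction. Normal gels and activity can conceal a loss of filaments when a substitution alters an assembly contact, including a residue that supports the contact or reorients on binding. Such a change, especially with reduced thermal stability, calls for picking free dimers first.

This cysteine is remote from the contacts, does not move on assembly and leaves stability intact, so neither warning applies. Confirm filaments during routine screening, trace them, extract overlapping segments and classify. Then refine, starting from the wild-type rise and twist.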